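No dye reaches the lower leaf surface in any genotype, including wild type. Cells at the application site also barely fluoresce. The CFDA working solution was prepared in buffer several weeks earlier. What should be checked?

Check the CFDA first, as it has most likely hydrolysed. In buffer it gradually becomes carboxyfluorescein, which enters cells poorly. With so little signal at the application site, the assay says nothing yet about movement.

Work through these in order:

1. Replace the working solution. Dilute a 50 mM stock in anhydrous DMSO to about 1 mM in water just before use, and keep it dark. Compare old and fresh solutions on one wild-type leaf. Intact CFDA is nearly nonfluorescent, so an old drop that glows under blue light has hydrolysed.

2. If fresh solution also fails, suspect moisture in the stock. Remake it from powder and store dry, single-use aliquots at −20 °C, warming them before opening.

3. Check loading. Place 1 µl on the upper surface of an expanded leaf, avoiding the midrib, then rinse after five minutes and image promptly. If cut edges stain but intact surfaces do not, the cuticle is the barrier, so try ten minutes under a humid cover.

4. Check the microscope with dilute fluorescein, exciting at 488 nm and collecting at about 500 to 550 nm.

Once wild type loads brightly and dye reaches the lower surface, compare genotypes at the same leaf age and time of day, since both affect permeability. If loading remains erratic, measure the spread of bombarded free GFP instead.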